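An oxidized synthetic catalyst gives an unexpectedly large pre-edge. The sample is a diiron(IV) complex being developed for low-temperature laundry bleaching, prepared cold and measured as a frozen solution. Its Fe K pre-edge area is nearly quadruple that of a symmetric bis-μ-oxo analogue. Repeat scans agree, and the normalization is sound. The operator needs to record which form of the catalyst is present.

The usual first move is to calculate an open, terminal-oxo model and accept it when its area matches. A closed core with unequal bridges may match equally well, since distortion alone can increase calculated intensity roughly fourfold. Support for that size is thin, so model both with your ligand.

To resolve the assignment, compare their Fe–Fe distances with EXAFS, expecting about 3 Å or less for closed and longer for open. Then check iron equivalence by Mössbauer spectroscopy. One sharp doublet disfavors the distorted closed form, while two are inconclusive. Leave the form unassigned until one candidate fits everything.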